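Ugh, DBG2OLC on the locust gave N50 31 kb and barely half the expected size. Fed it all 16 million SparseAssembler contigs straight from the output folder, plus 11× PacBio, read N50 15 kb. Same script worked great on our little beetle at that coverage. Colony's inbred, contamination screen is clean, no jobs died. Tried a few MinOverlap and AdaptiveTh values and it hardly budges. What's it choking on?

My best bet is those 16 million unfiltered contigs. DBG2OLC overlaps long reads by the contigs they share, and in a repetitive genome of 6 Gb or more, many make bad anchors. Collapsed repeats link unrelated reads, shallow contigs are often errors, and tiny ones carry few informative k-mers. Overlap thresholds can't repair that, which fits your flat results.

Run seqkit stats on the contigs and reads, and plot contig depth against length, using SparseAssembler's header depths or about 5× of Illumina mapped back. Read the single-copy depth from where the long contigs cluster, as k-mer depth runs below nominal coverage. Then work through these in order.

1. Keep contigs over about 300 bp and within 0.5 to 1.5 times that depth, adjusting from the plot and lowering the floor for the X if you sequenced a male. Losing most contigs and a large share of their bases is fine. The long reads still carry that sequence, so the assembly can come out both longer and more contiguous. The gain isn't certain, so rerun with unchanged settings first to measure it. Try a 500 bp cutoff too, checking that most long reads still hit several contigs with minimap2, since overfiltering leaves them unanchored.

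2. If too little survives to anchor the reads, the short-read assembly itself is too broken. Rerun SparseAssembler with NodeCovTh 2 and EdgeCovTh 1 to remove error branches, comparing k 51 with 71 if you have about 50× or more. Leave the contigs unscaffolded and filter again.

3. If you kept the beetle's DBG2OLC k of 17, chance matches may be contributing, as there are only about 8.6 billion canonical 17-mers. Try 19 with KmerCovTh 2, MinOverlap 20, AdaptiveTh 0.002 and RemoveChimera 1. Going much higher loses true matches in noisy reads.

4. If the anchors look good but the assembly stays small, usable coverage may be below 11×. Recalculate using only the longest subread per molecule, and check that the script isn't selecting reads using the beetle's genome size.

Set LD1 0 in a fresh directory whenever the contigs or k change, or you risk reloading the old compressed reads. Compare runs on backbone_raw.fasta length and N50, saving consensus for the winner with its own contig set, and don't subsample the long reads for tests because the overlaps will vanish.

Check BUSCO and Illumina pair mapping after polishing, since misjoins and duplication can inflate both numbers, and whatever is still missing may be mostly repeats. If it still stalls, MaSuRCA is the slow fallback with these data, but reaching 30× long reads and using Flye is more dependable.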